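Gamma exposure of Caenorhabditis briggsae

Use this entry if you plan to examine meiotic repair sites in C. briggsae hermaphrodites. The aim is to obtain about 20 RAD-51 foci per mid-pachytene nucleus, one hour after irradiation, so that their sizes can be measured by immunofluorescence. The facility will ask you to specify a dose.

1. Avoid calculating the dose from predicted breaks, which risks underdosing. In wild-type C. elegans, mid-pachytene nuclei gain about 0.7 foci per Gy an hour after 10 to 30 Gy, roughly a third of the prediction.

2. Start with a pilot at 0, 10 and 30 Gy, because that yield differs between labs and may not transfer to C. briggsae.

3. Fix at one hour and stain the groups together to keep them comparable. Count about six gonads each.

4. Plot mid-pachytene counts against dose, and request the dose corresponding to 20 foci.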